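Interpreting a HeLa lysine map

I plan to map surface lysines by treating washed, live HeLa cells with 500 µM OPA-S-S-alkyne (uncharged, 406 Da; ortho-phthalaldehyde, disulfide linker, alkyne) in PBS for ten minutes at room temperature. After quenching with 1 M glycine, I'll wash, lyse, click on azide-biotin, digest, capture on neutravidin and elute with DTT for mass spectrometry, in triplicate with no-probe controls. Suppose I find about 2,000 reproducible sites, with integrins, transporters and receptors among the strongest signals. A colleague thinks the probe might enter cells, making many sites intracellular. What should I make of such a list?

Let's grant that a small, uncharged probe can enter cells. To reach our list, though, a lysine must keep its alkyne, which hangs on a disulfide. Cytosolic glutathione, at roughly 5 mM, can cut that link over minutes to tens of minutes, with glutaredoxin and thioredoxin speeding it up. Cleavage continues through quenching and washing, so internal adducts tend to lose their handle while external ones keep it.

Could that reducing capacity run out? Ten million cells hold roughly 0.1 µmol of glutathione, against 2.5 µmol of probe in an assumed 5 ml, but only probe that enters counts. At an illustrative permeability of 10⁻⁶ cm/s, we get roughly 3 fmol entering each cell in ten minutes, against 10 fmol of glutathione. Tenfold faster entry would overwhelm it, so we need the list to tell us which applies.

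If internal tags survived freely, actin, tubulin, chaperones and glycolytic enzymes should swamp the signal, since they outnumber most receptors by roughly a hundredfold or more. Finding integrins, transporters and receptors among the strongest signals argues against that. A few dead cells could still contribute abundant internal proteins, which no-probe controls would not reveal.

We can therefore read this as a predominantly surface lysine map, probably with an intracellular minority. We should map the sites onto known topology, expecting membrane proteins to be labelled mainly on extracellular domains, and flag cytoplasmic sites individually. We should also keep DTT and TCEP out of lysis, click chemistry and digestion so that genuine tags survive until elution.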